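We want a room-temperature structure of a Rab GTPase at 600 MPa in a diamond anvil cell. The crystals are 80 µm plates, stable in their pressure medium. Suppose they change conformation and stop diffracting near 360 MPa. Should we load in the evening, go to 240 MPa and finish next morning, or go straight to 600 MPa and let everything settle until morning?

Both schedules ask tightly packed molecules to change shape while staying in register. When that change is hurried, neighbours probably end up in different conformations, because switching together is slow, and the repeating order needed for diffraction disappears. Time allowed afterwards may not restore it.

Your second schedule crosses 360 MPa before the crystal has had any time to adjust. A blank image in the morning could persuade you that 600 MPa is beyond its reach, when only the route was at fault.

Take the first schedule, which puts the long wait well below the transition. Ras crystals that fail on continuous compression past 300 MPa give good data at 500 MPa after a night near 200 MPa. That is one crystal form of another protein, so treat your first Rab crystal as a test. Check that cell volume is still falling linearly at 240 MPa, and hold there for 12–16 hours, even if the spots weaken. Recheck the pressure, climb to 600 MPa, and collect once pressure and cell dimensions are stable. If diffraction fails, give a fresh crystal a longer hold or a different holding pressure.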